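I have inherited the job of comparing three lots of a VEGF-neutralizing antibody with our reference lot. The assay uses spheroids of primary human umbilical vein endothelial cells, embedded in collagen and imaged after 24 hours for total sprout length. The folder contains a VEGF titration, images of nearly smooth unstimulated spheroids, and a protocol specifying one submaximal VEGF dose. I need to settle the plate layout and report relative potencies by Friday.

These spheroids contain only mature endothelial cells, and they barely sprout until given VEGF. That decides the layout.

Spheroids in gel made me pause, because those grown from pluripotent cells develop endothelial and mural cells together and can form networks unaided. In that system, adding VEGF and FGF2 changes the route more than the final amount, so I would test each treatment with and without them. Here nothing is differentiating into a self-supporting network. Added VEGF drives the sprouting, and neutralizing it is precisely the activity I am measuring. Repeating every dilution without VEGF would tell me next to nothing about potency.

I will keep the protocol's single dose. Each plate gets a dilution series of the reference and test lots, along with unstimulated, VEGF-only and isotype controls. I will average sprout length per spheroid within each gel, fit the inhibition curves and check that they are parallel. Relative potency is then the reference IC50 divided by the test IC50, with independent runs providing the uncertainty.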